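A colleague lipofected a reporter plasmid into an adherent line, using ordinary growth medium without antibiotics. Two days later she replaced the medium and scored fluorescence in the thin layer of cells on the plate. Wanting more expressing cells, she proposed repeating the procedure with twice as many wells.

The thin layer deserves attention first. Lipofection can kill many cells through caspase-dependent apoptosis, and her medium change would have discarded the evidence. Extra wells would repeat that loss. She should add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes ahead of the complexes, and maintain it until scoring at 48 hours. Both survival and the expressing fraction may rise substantially. Because responses will vary between lines, she should compare against matched DMSO, counting detached cells too. This advice holds provided her question does not involve caspase activity.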